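When an instrument reports one particle, how many things has it seen? Purified gene delivery vectors, sized by scattered light, can appear several times too large. They have clustered, probably through their surface sugars, once the serum proteins that separated them are gone. Whenever handling changes how units stick together, it changes what "one" means, and we get fewer objects with more in each.

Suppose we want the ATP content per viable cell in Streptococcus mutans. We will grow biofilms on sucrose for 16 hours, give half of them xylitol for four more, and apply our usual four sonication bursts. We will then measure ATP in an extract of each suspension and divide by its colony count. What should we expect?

Our denominator assumes that a colony means the same thing in both groups. But a clump founds one colony, just as a vector cluster registers as one particle. There, purification alters the sticking. Here, xylitol does: within four hours it makes these biofilms resist sonication, apparently by inducing a surface lectin that fastens cells to the matrix. Expect too few treated colonies, and so an inflated ATP content per cell.

Serum separates the vectors, but we need force. Try 4, 8, 12 and 16 ten-second bursts on ice-cold pilots from both groups, and inspect them microscopically. Give every sample the shortest routine that disperses the most resistant group, after checking that it leaves control viability intact.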